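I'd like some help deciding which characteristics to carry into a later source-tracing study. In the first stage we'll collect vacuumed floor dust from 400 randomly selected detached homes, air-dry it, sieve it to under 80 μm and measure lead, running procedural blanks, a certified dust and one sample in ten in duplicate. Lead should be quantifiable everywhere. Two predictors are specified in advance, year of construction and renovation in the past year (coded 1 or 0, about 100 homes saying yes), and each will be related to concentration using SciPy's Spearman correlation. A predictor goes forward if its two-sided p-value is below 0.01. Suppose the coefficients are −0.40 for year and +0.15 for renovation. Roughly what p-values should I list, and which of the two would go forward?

SciPy converts Spearman's coefficient to t = ρ√[(n − 2)/(1 − ρ²)], here with 398 degrees of freedom. A coefficient of −0.40 gives t ≈ −8.7, and +0.15 gives t ≈ 3.03. The 0.01 threshold corresponds to a coefficient of about 0.13 in either direction.

The heavy ties in renovation might seem to undermine this calculation. However, SciPy assigns average ranks, so correlating a binary variable with ranked lead is essentially a Mann–Whitney test. That test would give z ≈ 0.15 × √399 ≈ 3.00 and p ≈ 0.003. The approximation would have to understate p nearly fourfold to change the decision, whereas groups of 100 and 300 make its error negligible. Ties do cap the attainable coefficient at about 0.75, but 0.15 is far below that ceiling. It corresponds to a renovated home having more lead than an unrenovated one in roughly 60% of pairings.

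Older homes may also be renovated more often, so the two associations could overlap. A correlation of roughly −0.4 between year and renovation could account for the whole renovation signal. That is worth examining during source tracing, but it does not alter a screening rule based on each predictor separately.

The values to list are p ≈ 10⁻¹⁶ for construction year (or p < 0.001) and p ≈ 0.003 for renovation. Both predictors go forward, with higher dust lead concentrations in older homes and, more weakly, in recently renovated ones.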